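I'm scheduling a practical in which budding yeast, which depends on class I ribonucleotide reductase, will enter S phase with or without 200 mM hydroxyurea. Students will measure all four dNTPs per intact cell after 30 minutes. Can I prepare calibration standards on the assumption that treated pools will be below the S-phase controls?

You're predicting a pool while its consumption slows, which can reverse expectations if production continues. Where hydroxyurea spares the reductase, as it seems to in *Sulfolobus*, several dNTPs can rise relative to NTPs, though reports vary and each such system needs checking.

That outcome requires a supply that escapes the drug. Your yeast relies on the very enzyme that hydroxyurea disables, so its forks slow because precursors are limiting. Expect lower pools than in the controls, which the students' measurements will check. Prepare your ordinary dilution series, running from just above the untreated level down to the quantification limit.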